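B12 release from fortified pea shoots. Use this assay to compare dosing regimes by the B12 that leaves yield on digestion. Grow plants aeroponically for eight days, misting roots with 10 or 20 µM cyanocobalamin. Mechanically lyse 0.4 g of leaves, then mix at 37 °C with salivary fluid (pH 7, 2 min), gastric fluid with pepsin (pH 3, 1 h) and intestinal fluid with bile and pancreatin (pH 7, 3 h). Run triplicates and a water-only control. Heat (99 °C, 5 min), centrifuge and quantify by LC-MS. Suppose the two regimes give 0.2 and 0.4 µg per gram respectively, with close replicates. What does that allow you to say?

What my LC-MS sees is cyanocobalamin in the supernatant, identified by retention time and mass. Peas make no B12, so without fortification I would expect essentially nothing. Bile or pancreatin might contribute traces, but these samples contain 80 and 160 ng, and a shared background could not create that difference. The digest could suppress ionisation, but nearly identical matrices should preserve the ratio, with matrix-matched calibration securing the absolute values. Cyanocobalamin should also largely survive five minutes of heating near neutral pH.

I do wonder whether mechanical lysis frees more B12 than chewing would. It may, which limits how directly I can translate the amounts to a meal. However, both groups are the same tender tissue, processed identically. To manufacture a twofold difference, lysis would have to exaggerate release twice as much in one group, and I see no reason for that at these doses.

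I can therefore say that leaves from the 20 µM regime yield about twice as much soluble B12 after this simulated digestion, 0.4 against 0.2 µg per gram, roughly in proportion to dose at these two concentrations. That answers the dosing comparison. The percentage released would require total leaf B12, and absorption in people is a separate measurement.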